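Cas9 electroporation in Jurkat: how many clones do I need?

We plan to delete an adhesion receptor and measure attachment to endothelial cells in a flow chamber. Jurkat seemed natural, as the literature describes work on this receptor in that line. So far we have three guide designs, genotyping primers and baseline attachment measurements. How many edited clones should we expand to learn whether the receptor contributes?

Best answer: The number of clones matters much less than whether Jurkat makes this receptor. Cas9 can edit a silent gene, so you could get perfect genotypes without removing any protein. Differences in attachment would then probably reflect clonal variation or off-target edits.

Gather untreated or vehicle-treated Jurkat samples from several RNA-seq projects on other topics. For each, calculate parts per million as 1,000,000 × receptor value / protein-coding total. Check that TBP, a modestly expressed housekeeping gene, is well detected before trusting a zero. Values consistently under about one suggest an unexpressed gene, and that agreement outweighs one functional paper.

Stocks differ, so run intron-spanning qPCR on yours and on alternative lines, with positive, no-reverse-transcriptase and no-template controls. A raw Ct in the mid-thirties, or five or more cycles after TBP, is a rough warning. Confirm protein with an antibody tested on positive and negative lysates.

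Electroporate only a line with clear expression. You could instead overexpress the receptor in a negative line against empty vector, but that asks whether it can drive attachment, leaving its normal role untested.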